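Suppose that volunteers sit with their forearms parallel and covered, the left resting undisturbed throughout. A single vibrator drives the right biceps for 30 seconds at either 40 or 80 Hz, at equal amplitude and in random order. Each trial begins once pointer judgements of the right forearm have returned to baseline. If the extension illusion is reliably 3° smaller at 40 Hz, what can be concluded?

Model answer: Carry-over is the obvious concern, but every trial starts from a recovered baseline.

A subtler issue is that the judged limb has an aligned partner. Perception probably relies in part on the contrast between such partners, so stimulating one can alter reports about the other. With parallel forearms, adding vibration of the opposite biceps shrinks the illusion by 2–3° despite the use of a pointer, whereas it does little with that arm turned outward.

That explanation requires the other arm's input to differ between conditions. Here the left arm is never vibrated or moved, so its signal is the same at both frequencies, and the similar size is a coincidence.

The ordinary reading stands. Compare each person's mean illusions in a paired analysis, and conclude that, at this amplitude and posture, 40 Hz produces a weaker illusion than 80 Hz.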